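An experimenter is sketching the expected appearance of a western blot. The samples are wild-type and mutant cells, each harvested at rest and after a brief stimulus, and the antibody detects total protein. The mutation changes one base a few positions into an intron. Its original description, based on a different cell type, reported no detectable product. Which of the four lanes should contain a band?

Protein comes from spliced message, and this gene still has all its exons. A change beyond the first two intron bases may only weaken the donor, so usable message can survive. Splicing and detection limits vary between cells and assays, so the earlier blank need not carry over. Any surviving protein is also present before stimulation.

It follows that you should draw four bands, with the mutant pair possibly fainter. Predict blanks only after your own mutant cells, probed with your antibody, look as empty as a validated deletion run alongside.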